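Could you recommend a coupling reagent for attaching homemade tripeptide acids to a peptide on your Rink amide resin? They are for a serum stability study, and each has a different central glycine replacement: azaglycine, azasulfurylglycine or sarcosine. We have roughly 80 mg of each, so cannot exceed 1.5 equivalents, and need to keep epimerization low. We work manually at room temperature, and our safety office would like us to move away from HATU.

I'd use DIC with Oxyma for all three, but protect the azasulfurylglycine block first. DIC/Oxyma needs no tertiary base, which helps limit epimerization, and it suits long couplings with little excess.

Use 1.5 equivalents each of tripeptide, Oxyma and DIC in minimal DMF, aiming for at least 0.1 M. Wash out all piperidine, add the acid and Oxyma to the swollen resin, and add DIC last without preactivation. Shake overnight. A loading around 0.3 to 0.5 mmol/g is a sensible choice.

The three blocks are likely to behave differently:

- The sarcosine block is a conventional fragment and can epimerize at its C-terminal residue through an oxazolone. Starting cold in 1:1 dichloromethane/DMF helps, if solubility permits.
- The azaglycine block has a urea next to that residue and may cyclize to a hydantoin when activated. If coupling stalls, look for material 18 Da light in the drained solution.
- The azasulfurylglycine block needs the most care, because it can cyclize or break down on activation, attaching mainly its first residue. Omitting base is no safeguard. Protect the sulfonyl-bound hydrazide nitrogen at the tert-butyl ester stage with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, then free the acid with TFA. If you only have the acid, protection is less certain, so check a small trial by LC-MS. Cap after coupling, before piperidine removes this Fmoc.

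Pilot each on about 5 µmol of resin, which costs roughly 5 mg of block. Check a test cleavage by LC-MS for shortened products, since a negative Kaiser only shows that the amine was consumed. A second peak of the target mass may be an epimer, and is worth removing because it could look misleadingly stable in serum. Sarcosine rotamers can also split peaks, but usually merge on a warmer column.

If coupling is merely incomplete, add another equivalent of DIC before draining and allow several more hours. DIC with HOBt hydrate is a good alternative if your safety office accepts it. COMU with collidine is an option for a sluggish sarcosine block, although stepwise coupling of that one largely avoids epimerization.

For your safety assessment, DIC is also a sensitizer, and DIC/Oxyma can generate small amounts of hydrogen cyanide, so keep reactions and waste in the hood and never store them premixed.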